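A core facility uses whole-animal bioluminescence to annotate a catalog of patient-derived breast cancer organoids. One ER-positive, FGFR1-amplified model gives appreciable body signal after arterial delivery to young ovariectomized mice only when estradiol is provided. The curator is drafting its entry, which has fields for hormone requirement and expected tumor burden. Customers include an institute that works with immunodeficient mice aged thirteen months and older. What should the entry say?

Start from what the camera records. During early outgrowth, signal above background is roughly L(t) = L₀ × exp(g × t), where g is cell division minus cell loss. Both terms depend on the surrounding tissue. A flat trace thus establishes that g is near zero in the host tested, and an unqualified "requires estradiol" would extend that to every host.

The extension can fail. In mice older than a year, some ER-positive lines grow in the brain and throughout the body without supplementation, with or without ovaries. Whether this organoid does so is unknown, since the evidence comes from a few cell lines.

To find out, estimate g as the slope of log background-subtracted signal against time, separately for head and body. Do this in young ovariectomized mice with and without estradiol, and in unsupplemented aged mice with and without ovaries. Confirm the sites ex vivo.

Meanwhile, the entry should read: "Extracranial growth requires estradiol in young ovariectomized hosts. In aged hosts, run a pilot, prepare for substantial systemic disease and set humane endpoints accordingly."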